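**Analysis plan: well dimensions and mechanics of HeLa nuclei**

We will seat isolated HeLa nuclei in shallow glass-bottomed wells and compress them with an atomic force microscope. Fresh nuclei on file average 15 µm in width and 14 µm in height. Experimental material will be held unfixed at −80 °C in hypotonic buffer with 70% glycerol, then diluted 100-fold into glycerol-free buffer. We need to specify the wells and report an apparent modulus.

The natural first choice is to use the dimensions on file, on the grounds that glycerol protects against ice and then leaves through nuclear pores. We will not rely on them, because nuclei stored in this medium can still lack more than half their volume after dilution. All working dimensions will come from material with the experimental storage history.

**Provisional sizing.** Factors of 0.74 for width and 0.67 for height predict nuclei about 11.1 µm wide and 9.4 µm high. Clearance will be added to these reduced values.

**Calibration.** One preparation will be split into fresh and frozen portions, with at least 20 nuclei measured from each on glass in the final buffer. Thawed measurements will be repeated at the intended working delay to detect recovery. The resulting ratios will supersede the provisional factors.

**Geometry.** Width will be the average of the long and short optical axes. Since adhered nuclei flatten, height will be determined independently, as the difference in probe contact position between nucleus and adjacent glass.

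**Wells.** Diameters will cover the thawed distribution. Individual widths may differ by several micrometres, so we will allow for more than one size.

**Fitting.** Each nucleus's half-width R and height h will give its adhesive contact radius, √(R(2R − h)), for use in a two-plate model with adhesion.

**Comparisons.** Moduli will be plotted against size and compared at the same storage history, indentation and frequency. Extrapolating an approximate R^−2.2 dependence suggests that storage could double the modulus, which we will check against a fresh control. A softer, more viscous response at shallow indentation will not count as evidence of unchanged size.

**Limits.** The starting factors are not widely validated, the mechanism is unknown, and our calibration will not distinguish glycerol effects from freezing. We will not apply the factors to fixed nuclei, nuclei frozen within cells or other storage media.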